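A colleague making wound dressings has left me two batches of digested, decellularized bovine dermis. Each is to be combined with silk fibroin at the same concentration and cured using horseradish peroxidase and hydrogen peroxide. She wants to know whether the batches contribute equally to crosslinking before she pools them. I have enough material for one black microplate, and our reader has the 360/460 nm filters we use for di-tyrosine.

Most people would subtract each well's initial reading and compare the final gains, perhaps with a no-peroxide blank for reassurance. That could mistake a difference in background loss for a difference in crosslinking. Digested matrix can dim during the first ten minutes or so with enzyme and peroxide, more deeply at higher peroxide doses. Neither reference captures this, and matrix-only gains can even come out negative.

My plate must therefore include each dermis batch by itself, at its blend concentration, receiving both reagents. Beside those wells go plain silk and both blends, dosed identically, and dermis without enzyme to track drift. I will replicate everything.

I will take one reading right before the peroxide, another right after, and further readings no more than five minutes apart. If the addition dilutes the wells noticeably, the second reading is F(0). If it does not, the first is.

The silk curve, S(t), and blend curves, B(t), are simply F(t) − F(0). For dermis, I will average the replicates and identify the time of the trough, tmin, separately for each batch. Starting there, each well's gain is E(t) = F(t) − F(tmin). My colleague also gets the loss, D = F(0) − F(tmin), with a note that any crosslinking before the trough is unmeasurable this way.

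Next I will graph each blend against its own prediction, S(t) + E(t). A blend may exceed that sum because silk reduces the dimming or because new silk–matrix bonds form. Fluorescence leaves both possibilities open, so subtracting dermis from a blend need not isolate the silk.

If my verdict on the batches changes when I add each D to its blend's plateau, I will tell her the comparison is unresolved. I will check that the dressings actually set, too, since matrix can brighten without forming a stable gel.

Support for the dip comes from only one tissue source. Should neither dermis batch show it, subtracting the initial reading is fine.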